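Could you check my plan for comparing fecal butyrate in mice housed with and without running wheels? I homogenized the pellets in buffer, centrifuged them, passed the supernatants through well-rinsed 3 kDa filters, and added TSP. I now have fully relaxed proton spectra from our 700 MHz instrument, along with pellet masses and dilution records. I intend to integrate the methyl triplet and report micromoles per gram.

A hurried area ratio would understate butyrate threefold, because its methyl group has three protons and TSP has nine. Calculate concentration as 3 × (butyrate area/TSP area) × TSP concentration, then correct for dilution, multiply by extract volume, and divide by pellet mass.

Fecal integrals can be inflated by broad background, probably from macromolecules, when samples have only been centrifuged or solvent-extracted. Your 3 kDa filtration already removed that material, so no special subtraction is needed. Phase the spectra, make your routine baseline check, and integrate as planned.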